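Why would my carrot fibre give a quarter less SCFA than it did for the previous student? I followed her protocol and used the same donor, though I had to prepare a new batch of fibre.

The new fibre batch is the likeliest reason, particularly how much sugar and pectin it retained. Carrots are rich in free sugars, so a less thoroughly washed batch gives more SCFA, while longer blanching or hotter washing strips out readily fermented pectin. The carrots themselves vary too. Hotter drying or coarser milling can also slow fermentation, and a damper powder means you weighed in less fibre.

The other real possibility is the inoculum. The same donor can shift by this much over months, especially after a change of diet or antibiotics. If her inulin or other positive control also gave a third more than yours, look there first. Check that you both subtracted blanks and used the same weight basis.

The quickest test is to ferment her leftover fibre beside yours, with inulin and a blank, in triplicate from one fresh slurry. Sample at 0, 6, 24 and 48 hours. If the fibres match, the difference lies in the inoculum, medium or assay. If yours catches up late, mill and sieve it to match hers, and freeze-dry next time. If it stays lower, compare moisture, free sugars and soluble fibre.

If none of hers remains, wash yours in 80% ethanol, dose by dry weight and report yield relative to inulin. Make one batch big enough for the whole project. Your lower figure may simply reflect cleaner fibre.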